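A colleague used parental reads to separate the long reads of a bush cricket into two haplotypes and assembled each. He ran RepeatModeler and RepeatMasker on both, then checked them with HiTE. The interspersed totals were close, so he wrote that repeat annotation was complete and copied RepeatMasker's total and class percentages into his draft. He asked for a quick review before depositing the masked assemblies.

The agreement does not establish completeness. Both discovery pipelines target transposable elements, and RepeatMasker's tandem search concentrates on short units. Long satellite arrays could be absent from both annotations while occupying much of either haplotype.

Before deposition, he should hardmask interspersed repeats in a copy of each assembly and run standalone Tandem Repeats Finder by scaffold, starting with `2 7 7 80 10 50 500 -d -h -l 10`. One chromosome rerun at a maximum period of 2000 will show whether longer units warrant that setting. After conversion to zero-based BED, the hits should be merged with the RepeatMasker intervals. This union, divided by that haplotype's length, replaces his total, with the added tandem bases listed separately. He should also softmask each original with its union. Only the run will reveal how much is gained.

The class figures need a smaller revision. Pipelines can agree on interspersed content yet divide it very differently, so he should give ranges across both and flag guessed labels as provisional.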